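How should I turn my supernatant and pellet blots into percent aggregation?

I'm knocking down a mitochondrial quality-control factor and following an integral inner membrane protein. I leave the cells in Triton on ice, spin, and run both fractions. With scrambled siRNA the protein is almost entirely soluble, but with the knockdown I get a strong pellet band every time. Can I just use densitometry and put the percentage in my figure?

You can, but for now the figure would show reduced extractability in Triton. To argue for aggregation, find out whether that band survives sonication of the lysate before the spin.

Mild detergent leaves both tough aggregates and easily dispersed material behind. A membrane protein can pellet convincingly and then mostly return to the supernatant with sonication, even as aggregated matrix proteins stay put. Your clean scrambled control can't settle this, because the knockdown could produce either kind of material.

Here is how I would run it.

1. Match the samples at about 2 mg/mL protein, or 1 mg/mL for isolated mitochondria. Extract for 30 minutes on ice in buffered saline with protease inhibitors and your usual Triton concentration.
2. Set aside input and divide each lysate between two tubes. Sonicate one, beginning with eight 5-second pulses on ice and avoiding heat and froth. This is the step that matters. Sonicating later to dissolve the pellet won't help, since everything in that tube still gets scored as insoluble.
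3. Spin both at 20,000 × g for 10–20 minutes at 4°C and save the supernatants.
4. Rinse the pellets twice with PBS. Restore each to its starting volume with buffered 8 M urea plus 1% SDS, and shake hard for an hour.
5. Load equal volumes and work out pellet/(pellet + supernatant). Make sure the two add up to the input, and show total protein abundance separately.

Choose a power at which a known aggregator stays in the knockdown pellet while SOD2 and an unaffected membrane protein such as VDAC are extracted. If unsure, add pulses until your target's share stops changing while those controls hold. There is too little evidence to predict your protein's behavior.

If the knockdown's excess persists, aggregation is supported. If it is released while the aggregator remains, write "detergent-insoluble but sonication-sensitive." That doesn't mean properly folded, so show both measurements, particularly if weak assemblies interest you.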